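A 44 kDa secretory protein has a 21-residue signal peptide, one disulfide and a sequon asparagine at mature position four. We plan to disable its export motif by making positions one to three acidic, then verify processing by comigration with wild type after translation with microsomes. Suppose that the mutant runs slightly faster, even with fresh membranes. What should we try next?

The design presumes that a local change leaves adjacent functions alone. Functions that rely on the same parts or machinery often fall together, however, and the whole defect is then assigned to the intended target. Long-term knockdown of a fly synaptic gene can likewise lower its working partners, possibly because they are regulated jointly.

Here the motif is the target and the glycosylation site its neighbour. Dismissing the shift as a charge effect could exaggerate the motif's role in later assays.

Acidic residues between the cleavage site and an intact sequon can leave a protein correctly cleaved but unglycosylated, 2–3 kDa below its receptor-binding wild type. This isn't seen in every laboratory or mutant, so test it next. Prepare asparagine-to-glutamine versions of wild type, the mutant and an uncleavable construct, and compare protease-protected bands on a long run. Comigration with the first two indicates glycan loss. Endo H should then lower wild type to the mutant's position without moving the mutant. If it does, test the motif using the two cleavable glycan-free constructs.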